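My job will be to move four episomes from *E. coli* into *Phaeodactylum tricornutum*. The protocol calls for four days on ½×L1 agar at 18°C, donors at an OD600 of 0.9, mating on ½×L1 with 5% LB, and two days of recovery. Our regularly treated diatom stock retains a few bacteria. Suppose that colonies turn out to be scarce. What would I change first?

The critical step is short, and the recipients spend far longer beforehand on different food. Organisms don't shed an established state just because I move them. I think of worms raised warm, whose gonad cores make hardly any large stress granules after a heat shock that readily induces them in cooler-reared worms. Acclimation may explain it, though that isn't established.

Here mating is the challenge and the four days on mineral agar are the upbringing. I could keep adjusting the donors while the diatoms held me to half the attainable yield. That size is something known about this species, on fairly thin evidence, and the idea that organic nutrients change its physiology is only plausible.

My first change, then, is to put 5% LB in the growth plates as well, at 50 mL per litre. I can expect about twice as many diatoms, and about twice as many exconjugants from an equal number of them. Our few bacteria don't argue against it, since the benefit holds in a lightly colonised stock. On day four I'll check a sample for overgrowth, adjust to 5 × 10⁸ cells/mL, and mix 200 µL with 200 µL of concentrated donor.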